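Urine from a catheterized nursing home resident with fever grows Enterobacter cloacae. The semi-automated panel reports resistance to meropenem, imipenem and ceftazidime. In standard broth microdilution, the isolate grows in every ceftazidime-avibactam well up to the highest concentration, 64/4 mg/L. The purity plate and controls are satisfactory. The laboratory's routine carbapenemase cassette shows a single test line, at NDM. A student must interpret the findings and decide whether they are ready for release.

**1. Is there any reason to think that the medium has hidden resistance in this isolate?**

No. That concern arises when a carbapenem-resistant organism appears susceptible to ceftazidime-avibactam, with an MIC of 8/4 mg/L or less. Metallo-β-lactamases such as NDM rely on zinc, and ordinary media apparently provide too little for certain strains to withstand the drug. This organism grew at 64/4 mg/L in ordinary broth. Its resistance is already plain under routine conditions, so the normal interpretation stands.

**2. How should the student get from the bench results to a mechanism?**

The student starts by confirming that the culture was pure and the controls were acceptable, which they were. Growth in the highest well is then recorded as an MIC above 64/4 mg/L and classified as resistant. In a carbapenem-resistant Enterobacter, this suggests a class B enzyme, because avibactam does not inhibit that class. Other mechanisms can also cause such resistance, so the last step is to consult the cassette. It detects NDM protein, which accounts for both the carbapenem results and the failure of avibactam to restore ceftazidime activity. The conclusion is NDM-producing E. cloacae.

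**3. Can the findings go out now, and what should accompany them?**

Yes. Searching for a damaged gene or retesting with extra zinc serves to explain a carrier that looks susceptible, and these findings contain no such conflict. The student should release the resistant results together with the NDM finding, telephone the prescriber, and advise that ceftazidime-avibactam alone is unsuitable. Remaining treatment options should be tested according to the laboratory's normal protocol. The nursing home's infection prevention staff should be told so that they can apply precautions, and the isolate should be stored and notified to public health authorities as local rules require.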